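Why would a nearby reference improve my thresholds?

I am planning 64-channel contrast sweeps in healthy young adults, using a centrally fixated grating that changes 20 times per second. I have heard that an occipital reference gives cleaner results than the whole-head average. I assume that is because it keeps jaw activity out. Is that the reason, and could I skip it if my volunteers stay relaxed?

The occipital reference does raise z-scores and improve within-session threshold repeatability. It probably removes proportionally more noise than signal, but whether it chiefly avoids distant muscle and movement artifacts or cancels shared posterior activity is unsettled. Relaxed volunteers are therefore no reason to skip it.

Repair bad channels, then subtract the mean of O1, O2, Oz, POz and Iz throughout, keeping Oz in that mean. Read thresholds from the best single electrode, since those five waveforms now cancel if averaged. Do this for every volunteer.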